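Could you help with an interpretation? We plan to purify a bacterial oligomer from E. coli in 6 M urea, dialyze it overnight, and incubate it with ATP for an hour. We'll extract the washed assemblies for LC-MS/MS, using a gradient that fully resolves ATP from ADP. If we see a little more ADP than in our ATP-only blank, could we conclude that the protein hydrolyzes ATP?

Most people would ask about ATP fragmenting to ADP in the source, but your gradient separates that signal.

My concern is equating an amount found with an amount made. Anything else feeding that amount exaggerates the process, much as scoring rehydration by drink minus urine counts stool water as water gained. Your extra contribution could be ADP that came with the protein, making an inactive preparation look catalytic.

So you couldn't conclude that yet. Traces of ADP and ATP, probably from E. coli, can outlast urea and dialysis, and your blank contains no protein to reveal them. Extract the same batch incubated without ATP. For turnover, take unseparated aliquots at the start and at intervals from protein alone, ATP alone and the complete reaction. Subtract both controls' ADP formation rates from the complete reaction's, then divide by monomer concentration, crediting the activity to your protein only after checking a mock purification and active-site mutants for contaminating ATPases.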